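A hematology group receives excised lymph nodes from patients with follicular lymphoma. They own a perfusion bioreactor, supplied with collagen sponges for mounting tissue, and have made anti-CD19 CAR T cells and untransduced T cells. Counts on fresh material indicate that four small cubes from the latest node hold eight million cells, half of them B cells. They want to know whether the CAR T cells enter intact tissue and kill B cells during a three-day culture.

Start from what determines the final count. Ignoring division:

Live B cells remaining = starting B cells − cells washed out − culture deaths − CAR killing.

Killing is readable only when the other losses are small. Lymphocytes escape from tissue held between sponges, probably because they are loosely anchored, and viability falls. The mount therefore matters most. Surrounding the tissue with soft agarose improves both retention and survival.

1. Cut four 3 mm cubes per chamber, keeping matched pieces for a fresh baseline.
2. Embed the four in 300 µL of 0.5% agarose at 40 °C, without sponges, and let it set.
3. Place the gel between the chamber's adaptors and add 10 mL of medium.
4. Alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses.
5. After 24 hours, add CFSE-labeled CAR T cells to the medium. A 1:1 dose equals total cells × B cell fraction, here four million. Give a matched chamber as many untransduced cells.
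6. Harvest 48 hours later. Dissociate two cubes for counts, subset markers and Annexin V/DAPI flow cytometry, and section two.
7. Calculate retention as tissue cells ÷ (tissue cells + medium cells), scaling to all four cubes and excluding labeled cells. Normalize viability and subset frequencies to fresh tissue.
8. Compare live B cells between chambers. Both suffer the background losses, so the difference estimates CAR killing.

Pore size suggests that the gel should block T cells, but leave it on. They reach the tissue, by an unknown route, and measurably deplete B cells. Expect them to form a percent or two of cells at best. Confirm entry in sections, because cytometry also counts surface-bound cells, and do not infer killing from infiltration.

The supporting evidence is thin, so pilot both mounts on one node. The assay is not known to predict patient outcomes.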